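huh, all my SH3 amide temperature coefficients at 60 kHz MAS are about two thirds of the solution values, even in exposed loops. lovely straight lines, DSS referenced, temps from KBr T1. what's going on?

Most likely your sample's temperature changed only two thirds as much as KBr T1 says. A uniform factor, even in exposed loops, points to the temperature axis, and a constant heating offset wouldn't change the slopes.

Check the water shift against DSS in the spectra you already have. It should move upfield by about 10 to 11 ppb/K. If you get about 7, the axis is wrong, and replotting against water-derived temperatures should rescue the data.

The candidates, in order, are:

1. KBr T1 overstates the span, which can happen even when it tracks the set points. It changes by only about 0.5% per kelvin near room temperature and is calibrated only to about 296 K. Not every setup shows this, so check yours at three or more set points. Use a 1 s recycle delay, fit the inversion factor freely and compare with the bromine shift (−0.025 ppm/K). Adopt the water scale if the bromine shift or a sealed methanol rotor supports its span within 1 to 2 K, without averaging in an outlier.
2. The KBr calibration doesn't transfer. Different spinning rates or gas flows change how well the sample follows the set point. Recalibrate at 60 kHz with identical flows, allowing 10 to 15 minutes per step.
3. The referencing drifts. External or protein-bound DSS can add the same slope to every peak. Plot solid against solution coefficients, where this gives an intercept rather than a gradient of two thirds, and check that the methyl shifts barely move.

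If water and referencing both check out, the difference may be real, from crystal packing restraining thermal expansion. I'd then run a solution series in matching buffer before interpreting it.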